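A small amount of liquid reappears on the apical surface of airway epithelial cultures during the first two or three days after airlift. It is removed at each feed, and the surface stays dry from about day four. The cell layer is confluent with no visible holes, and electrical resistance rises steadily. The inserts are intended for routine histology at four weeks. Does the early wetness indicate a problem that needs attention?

No, a little apical liquid for the first two or three days after airlift is normal. The tight junctions are still maturing, and the cells are developing the ion transport that absorbs surface fluid. A confluent layer that stays dry from day four, with steadily rising resistance, is doing what it should.

Carry on feeding from below every two to three days, using the recommended airlift volume for your inserts, since overfilling encourages seepage. Once mucus appears, usually around the second week, wash the surface about weekly with warm PBS for ten minutes and aspirate at the wall without touching the cells. A glistening or viscous film at that stage is normally mucus. Resistance may also plateau or fall somewhat during differentiation, and beating cilia usually appear by weeks two to four.

An insert would only need investigating if medium began pooling again after it had been dry, particularly alongside visible gaps or a sharp drop in resistance.

The early wetness should have no bearing on your histology at four weeks. When you harvest, fix from both sides before cutting out the membrane, then embed it on edge for clean cross-sections.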